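A protein that melts near 49 °C in plain buffer can melt near body temperature in a formulation containing CHAPS. I read that the detergent, there to aid solubility, probably encourages unfolding by coating greasy surfaces.

Strong phosphate is similarly meddlesome in mildly acidic broth. Bacteria tolerate it alone, but it can make organic acids much more inhibitory, possibly through ionic strength. Both additives are abundant enough for their side effects to matter.

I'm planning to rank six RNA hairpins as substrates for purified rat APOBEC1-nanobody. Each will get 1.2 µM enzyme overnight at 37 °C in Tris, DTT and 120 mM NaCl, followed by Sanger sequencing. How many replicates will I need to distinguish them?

My unexamined additive is NaCl, which may weaken RNA binding. If it pushes every hairpin below Sanger's floor of 5–10%, I'll be ranking noise, however many replicates I run.

This enzyme can give about 25% editing overnight in low salt and none detectable at 75 mM. Cooling would help the detergent case, but here even 25 °C can abolish the signal. Cold saline is really a reversible off switch, handy during targeting. I'll work at 37 °C and about 20 mM NaCl, including the stock's contribution. Because reports conflict, I'll first try a known substrate at 20, 50, 75 and 150 mM, then choose replicate numbers from the scatter of repeated low-salt reactions.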